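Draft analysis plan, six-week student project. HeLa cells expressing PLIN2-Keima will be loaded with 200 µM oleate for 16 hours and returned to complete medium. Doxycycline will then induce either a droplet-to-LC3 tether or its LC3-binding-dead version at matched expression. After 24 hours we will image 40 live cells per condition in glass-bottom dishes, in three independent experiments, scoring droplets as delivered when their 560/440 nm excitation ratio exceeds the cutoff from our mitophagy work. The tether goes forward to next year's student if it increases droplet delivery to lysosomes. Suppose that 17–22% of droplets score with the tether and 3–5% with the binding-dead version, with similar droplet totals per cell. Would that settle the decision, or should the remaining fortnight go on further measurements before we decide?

We would be looking at roughly a fivefold difference, so let's ask what could produce it without more delivery. The borrowed cutoff may not be ideal for droplets, but we apply it to the same reporter in both arms, and Keima's shift between cytosolic and lysosomal pH is large. An imperfect cutoff could change our percentages, but would be unlikely to create that separation. Doxycycline, oleate withdrawal and the burden of coating droplets with extra protein are all shared with the binding-dead control at matched expression.

Could we have raised the fraction simply by losing unscored droplets? Similar totals per cell argue against that. Could lysosomes merely be clearing their contents more slowly? Keima resists lysosomal proteases, so its signal largely accumulates in both arms, and poorer acidification would work against a positive result. Droplets within a cell are not independent replicates, but if those ranges describe our three experiments, the separation holds at the level that matters.

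What next year's student would really be relying on is that an acidic Keima spot represents a droplet, since the reporter follows PLIN2 rather than lipid. Ordinary lysosomal turnover of PLIN2 should occur in both arms, however, and PLIN2 that leaves droplets is generally degraded by the proteasome. To mislead us, the tether would have to send the coat to lysosomes, in an LC3-dependent way, while leaving the lipid behind. That is conceivable, but nothing here favours it over a droplet tether carrying droplets, and it is too speculative to hold up a decision to keep studying the construct.

We would not have shown faster lipid breakdown or established the exact autophagic route, but our criterion requires neither. With that result in all three experiments, we can be reasonably confident that the tether increases delivery. We should pass it forward and use the remaining fortnight to write up, without making the decision wait for further measurements.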